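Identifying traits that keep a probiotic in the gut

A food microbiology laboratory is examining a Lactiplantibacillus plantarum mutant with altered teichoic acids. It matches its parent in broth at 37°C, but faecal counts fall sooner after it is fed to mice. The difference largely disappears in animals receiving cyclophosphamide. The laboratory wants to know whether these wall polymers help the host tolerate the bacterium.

Most workers would first test for a strain-by-treatment interaction and attribute it to immunity. However, a heat-sensitive mutant could produce the same pattern. Active mice approach 38°C each night, a temperature the broth assay never tested, and cyclophosphamide can cool them by around 1°C.

Culture the parent, mutant and complemented strains at their usual temperature and at each degree from 36 to 39°C, verified to ±0.2°C. Include both broth and agar. Plot mutant growth rate divided by parent growth rate from three or more independent runs, then mark each mouse group's measured day and night core temperatures on the plot.

A lower ratio at untreated temperatures calls for a treated group warmed to match controls. If warming abolishes the rescue, temperature is the likely cause. A flat ratio with steady viability argues against cooling.

This concern rests on sparse fungal lung evidence, so it needs these direct checks in bacteria. Cyclophosphamide also alters the gut mucosa and microbiota, so rescue at matched temperatures still does not establish immune control.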